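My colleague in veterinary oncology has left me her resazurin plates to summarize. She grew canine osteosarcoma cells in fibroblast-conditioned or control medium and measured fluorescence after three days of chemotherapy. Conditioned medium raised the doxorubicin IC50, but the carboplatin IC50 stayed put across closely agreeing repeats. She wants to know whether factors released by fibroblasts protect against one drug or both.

Normally I'd compare day-three IC50s and answer "one," but that assumes carboplatin has finished acting. Doomed cells may still reduce resazurin, concealing considerable protection. Neither her close repeats nor the doxorubicin shift rules that out. I'm extrapolating from scant evidence in another assay, so I'll test 72-hour and 120-hour exposures side by side, three times, with extra low doses and untreated cells still growing. After normalizing within each medium, I'll compare IC50(conditioned)/IC50(control) between durations. For now, I'll tell her that carboplatin protection was undetected at three days and is untested beyond that.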